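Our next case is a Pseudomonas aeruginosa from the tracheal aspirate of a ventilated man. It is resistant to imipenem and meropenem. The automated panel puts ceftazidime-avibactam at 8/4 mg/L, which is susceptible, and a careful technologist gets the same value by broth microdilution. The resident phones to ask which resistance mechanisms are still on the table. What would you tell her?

Tell her that every carbapenemase class still is. You will want to cross off class B because it escapes avibactam. But those enzymes run on zinc, and ordinary media can hold too little for resistance to show, whichever method you use. In Pseudomonas, expect up to roughly one gene carrier in ten to look susceptible, depending on the collection. So order PCR or lateral flow for VIM, IMP and NDM before she starts the drug. Should you find a gene, warn her, then test enzyme activity, because a broken gene would also explain that MIC.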